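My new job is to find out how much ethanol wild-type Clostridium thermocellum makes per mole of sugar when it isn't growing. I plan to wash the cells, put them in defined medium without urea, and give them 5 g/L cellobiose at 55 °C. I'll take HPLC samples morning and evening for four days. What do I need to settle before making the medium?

Four days is too long without nitrogen. Fermentation stops after about one, leaving roughly half the sugar. Sulfur limitation halts growth while fermentation continues, though I have no matched comparison of the two. So I'll keep urea, omit sodium sulfate, cut cysteine tenfold to 0.01 g/L, and start timing at the OD plateau, about one doubling later. The cells release glucose, so I'll measure it and base yields on moles of cellobiose consumed minus half the moles of glucose released. Rates still fall quickly at 55 °C, so I'll report each interval separately.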